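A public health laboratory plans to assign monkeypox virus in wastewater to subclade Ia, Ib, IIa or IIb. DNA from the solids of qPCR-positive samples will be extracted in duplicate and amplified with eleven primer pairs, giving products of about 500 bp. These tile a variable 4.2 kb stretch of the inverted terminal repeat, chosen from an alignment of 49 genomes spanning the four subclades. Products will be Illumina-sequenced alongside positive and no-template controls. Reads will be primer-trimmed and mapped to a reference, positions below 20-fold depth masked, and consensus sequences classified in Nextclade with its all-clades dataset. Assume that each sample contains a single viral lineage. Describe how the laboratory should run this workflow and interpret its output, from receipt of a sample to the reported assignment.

I first want to know whether 4.2 kb, about 2% of the genome, carries enough information. At roughly 0.5% divergence between clades I and II, I would expect around twenty differences, and at roughly 0.1% between subclades, a handful. A region chosen for variability across all four should do at least as well. That is enough for subclade assignment, though usually not for finer lineages. The terminal repeat also supplies two templates per genome.

What could run out is template. Eleven 500 bp products total 5.5 kb, which allows overlap, and 100,000 reads would give depth in the thousands, so sequencing is not limiting. A weak extract with only a few copies, however, can lose whole amplicons, and 20 reads may descend from one molecule. Duplicate extractions and checks of the distinguishing sites address this, since missing data should then lead to an unresolved call.

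On receipt, I would log the sample, keep it cold, collect the solids and record the qPCR result. I would extract in duplicate with a blank, then amplify with overlapping primer pairs in separate pools or reactions, keeping controls and amplified material away from extracts. After indexing and sequencing, I would trim adapters and primers and map to a reference with one repeat masked, so reads are not discarded as ambiguous. I would mask positions below 20-fold depth and run each duplicate's consensus through the all-clades dataset, recording its version. Low whole-genome coverage is expected in Nextclade and is no reason to reject a call.

I expect this workflow to assign subclades correctly. I would report Ia, Ib, IIa or IIb when the positive control types correctly, the blanks are clean, the duplicates agree and the distinguishing sites are covered. Otherwise, I would repeat the sample or, with valid controls, report only the clade or “detected, not typeable”.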